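A barrier between a reagent and its target can make the target seem absent or unresponsive.

Gently released Arabidopsis leaf hairs remain mostly pale after five minutes in a pectin dye, whereas roughly shaken ones colour quickly. Both stain within an hour. The undamaged hairs probably just let the dye in more slowly.

In fish retinas mounted for cell counting, leftover eye jelly weakens staining beneath it. Cells go uncounted, probably lowering estimates of visual sharpness, even though counts in clean regions look normal. Both errors concentrate where access is worst.

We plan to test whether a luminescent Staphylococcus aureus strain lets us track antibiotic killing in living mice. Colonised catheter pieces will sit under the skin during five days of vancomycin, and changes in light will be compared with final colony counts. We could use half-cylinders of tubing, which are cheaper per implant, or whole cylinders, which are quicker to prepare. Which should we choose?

The shapes differ in whether they enclose the target, so match the parts.

| Part | Leaf hair | Retina | Whole cylinder |
|---|---|---|---|
| Agent | Dye | Stain | Vancomycin |
| Target | Pectin | Cells | Luminal biofilm |
| Likely obstacle | Undamaged cell | Jelly | Plug of tissue and immune cells |

With no flow through them, plugged cylinders probably protect their bacteria. Counts could stay high, leaving no killing against which to validate the light signal. Waiting longer rescues the leaf stain, but longer dosing is not known to overcome a plug.

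Choose half-cylinders. Split 0.5 to 1 cm lengths before inoculation, keeping their dimensions consistent. Placement is a further requirement that the staining examples cannot teach you: the opened lumen must face down, directly against the tissue. Position controls identically, and check for flipped or overlapping pieces before closing.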